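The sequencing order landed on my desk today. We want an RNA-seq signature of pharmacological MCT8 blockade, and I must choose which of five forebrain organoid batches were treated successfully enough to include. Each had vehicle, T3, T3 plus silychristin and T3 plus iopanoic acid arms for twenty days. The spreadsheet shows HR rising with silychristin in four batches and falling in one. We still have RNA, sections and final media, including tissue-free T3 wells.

My signature will only be as good as my inclusion rule. Picking the batch where HR fell seems natural, but long co-treatment with silychristin can drive T3 targets higher than T3 alone. I could be excluding four successful batches. Nor can I simply pick the risers, since inhibiting deiodinases with iopanoic acid also raises these genes. I will select on hormone consumption.

First, I will check the records against the usual conditions: 20 nM T3, 100 µM silychristin, 30 µM iopanoic acid and 24 hours of pretreatment. Media must share one collection time, 48–72 hours after a complete change, ideally from six to ten organoids in 4 mL.

Second, I will submit them for LC-MS/MS and obtain each arm's depletion, 1 − (T3 with organoids / T3 without organoids). To qualify, a batch must show clearly less depletion with the inhibitors than with T3 alone. I anticipate something like half as much, but will take the threshold from pilot cultures of the same line.

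Third, I will inspect the sections for shrinkage and apoptosis. Damaged tissue would pass my depletion test and give us a signature of injury.

Fourth, I will use 3,3′-T2 and 3′-T1 to compute T2 / (T2 + T1). Silychristin should leave it close to the T3-only value, while iopanoic acid should send it toward one. I will hold back any silychristin arm resembling the latter. Totalling the metabolites against lost T3 will show how much remains unexplained.

Fifth, I will check whether the inhibitors partly preserved the fraction of SOX2-positive nuclei, treating this and HR as secondary evidence.

Then I can order libraries, including the iopanoic acid arms to reveal shared responses. With just one laboratory's experience behind these criteria, I need my controls to confirm them. I will label the result a high-dose silychristin signature, because it may include off-target effects and need not match genetic MCT8 loss.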